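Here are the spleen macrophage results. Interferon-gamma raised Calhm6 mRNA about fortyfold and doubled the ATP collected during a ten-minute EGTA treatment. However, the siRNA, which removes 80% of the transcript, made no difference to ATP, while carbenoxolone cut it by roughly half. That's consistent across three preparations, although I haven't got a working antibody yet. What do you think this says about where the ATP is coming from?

My best bet is connexin hemichannels, probably connexin 43, for the half that carbenoxolone blocks. They open when extracellular calcium is removed and can increase with macrophage activation. Pannexin 1 comes second, since it's also blocked by carbenoxolone but isn't typically opened by low calcium.

Your siRNA result is what I'd expect. Brief calcium removal gives no detectable CALHM6-dependent release even when it's well expressed, probably because the protein stays intracellular until recruited to the surface. It could still contribute under other conditions. Also, an 80% knockdown still leaves about eight times the resting transcript level, and the protein may have fallen less than the RNA.

I'd do the following next, running the EGTA tests with and without interferon-gamma:

- Separate the two main candidates. Around 10 µM carbenoxolone or 1 mM probenecid favours pannexin 1 block, whereas connexins generally need 50 to 100 µM carbenoxolone. Add Gap19 at about 100 µM for connexin 43, then confirm with Gja1 and Panx1 siRNAs.
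- Account for the resistant half. Include an identical buffer change with normal calcium, spin the samples and measure LDH, because EGTA loosens cells and handling releases ATP. If those are clean, consider vesicular release or another channel.
- Run ATP standards with EGTA and each drug, to exclude effects on luciferase.
- Test CALHM6 without EGTA. Give resting cells 50 µg/mL poly(I:C), 100 ng/mL LPS and 1 mM ARL 67156 (to slow breakdown) in normal medium, and let ATP accumulate for three hours. Pilot the timing, as spleen macrophages may differ from marrow-derived ones. See whether the rise over ARL alone shrinks without CALHM6. Use knockout macrophages or CRISPR if you can, since genotyping avoids the need for an antibody. Otherwise, give the siRNA 24 to 48 hours before stimulation, so that protein doesn't accumulate first.

Before any of that, see whether you have carbenoxolone data from unstimulated cells. If it brings both groups down to the same level, the entire interferon-induced increase is carbenoxolone-sensitive. If it halves both, the resistant component has doubled too, and there's a second induced source to find.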